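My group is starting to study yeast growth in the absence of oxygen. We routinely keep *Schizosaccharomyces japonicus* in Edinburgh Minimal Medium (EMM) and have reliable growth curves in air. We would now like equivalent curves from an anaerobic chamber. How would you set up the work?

Begin with a local test of EMM, because success in air does not guarantee success without it. This yeast can achieve roughly aerobic rates in anaerobic, sterol-free EMM at 37 °C, but laboratories get differing results for unknown reasons. At your intended temperature, grow an anaerobic EMM preculture to dilute lipids made in air, then measure growth in fresh, oxygen-purged EMM. Use aerobic EMM and anaerobic yeast extract with supplements (YES) as controls. If only anaerobic EMM fails, adopt YES or buffered, supplemented yeast nitrogen base.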